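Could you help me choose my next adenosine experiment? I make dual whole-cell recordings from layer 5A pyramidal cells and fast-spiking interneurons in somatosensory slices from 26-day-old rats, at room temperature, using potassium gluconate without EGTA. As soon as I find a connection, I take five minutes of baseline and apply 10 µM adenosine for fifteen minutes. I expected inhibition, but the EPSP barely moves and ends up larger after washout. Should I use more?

Most people would raise the dose, then add postsynaptic spermine to stop the overshoot. Fix the baseline first. Dialysing these pyramidal cells appears to increase release even without EGTA, nearly doubling the EPSP over 20–30 minutes. That could cancel your inhibition.

Note both break-in times and run drug-free pairs for 50 minutes, giving two spikes every ten seconds. Plot five-sweep means relative to the last ten minutes. Look for growth with declining failures and paired-pulse ratio (mean EPSP2 / mean EPSP1).

Next, keep an interneuron for at least 45 minutes and patch a new connected pyramidal cell. In other recordings, exchange the interneuron instead. If only a new pyramidal cell restarts growth, postsynaptic spermine is unlikely to help. Check this yourself, because the evidence is slim and even the equivalent layer 2/3 synapse behaves differently, staying stable.

Then repeat your present dose, waiting 30 minutes from pyramidal break-in before collecting 50–100 flat baseline sweeps. Discard recordings with access resistance changes above 15%, and report early values separately from the plateau.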